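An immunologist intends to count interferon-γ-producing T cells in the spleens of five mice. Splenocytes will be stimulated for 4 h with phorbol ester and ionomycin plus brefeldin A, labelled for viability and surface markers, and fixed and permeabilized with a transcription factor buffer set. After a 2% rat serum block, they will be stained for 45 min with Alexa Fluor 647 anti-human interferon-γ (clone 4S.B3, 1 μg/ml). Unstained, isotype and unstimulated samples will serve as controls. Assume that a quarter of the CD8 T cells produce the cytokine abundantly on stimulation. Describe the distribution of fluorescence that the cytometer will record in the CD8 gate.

The cytometer will record a single, dim population in the Alexa Fluor 647 channel, essentially overlapping the isotype and unstimulated controls. There will be no separate bright peak containing a quarter of the CD8 cells, and the apparent positive fraction will be at background, even though those cells are full of cytokine.

The deciding question is whether an antibody against human interferon-γ can recognize the mouse protein. Some antibodies do cross species, but that requires a conserved epitope. Human and mouse interferon-γ share only about 40% of their amino acids, and a monoclonal antibody depends on one small patch of the surface. Clone 4S.B3 recognizes the human cytokine and that of some other primates, and is not a mouse-reactive reagent. More antibody or a longer incubation would only raise the background.

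The rest of the procedure is suitable. Four hours with phorbol ester and ionomycin induces interferon-γ strongly, brefeldin A retains it inside the cells, and transcription factor buffers generally permit its detection. Stimulation may shift the whole peak slightly through changes in autofluorescence or nonspecific binding, but it will not resolve producers from nonproducers.

The planned controls would not reveal the mistake. Unstained, isotype and unstimulated samples all show what a negative looks like, and none demonstrates that the antibody can detect its target. All five mice would therefore appear, consistently and wrongly, to have made no response.

The immunologist should substitute a titrated anti-mouse interferon-γ antibody, such as clone XMG1.2, with its matching rat IgG1 isotype control. The stimulated CD8 gate should then be bimodal, with about 75% of cells near background and about 25% in a clearly brighter population that is almost absent without stimulation.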